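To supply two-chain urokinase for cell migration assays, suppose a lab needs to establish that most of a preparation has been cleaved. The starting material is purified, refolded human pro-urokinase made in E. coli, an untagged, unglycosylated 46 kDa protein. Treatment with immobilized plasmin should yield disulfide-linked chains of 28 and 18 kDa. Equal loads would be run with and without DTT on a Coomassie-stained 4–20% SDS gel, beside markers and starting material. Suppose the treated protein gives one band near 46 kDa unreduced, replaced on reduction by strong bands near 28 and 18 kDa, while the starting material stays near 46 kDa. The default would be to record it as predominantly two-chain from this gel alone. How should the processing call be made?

Let's see what could make this gel misleading. The two chains stay disulfide-linked, so the unreduced 46 kDa band can't distinguish cleaved from uncleaved protein. The reduced lane has to do that, and there the band gives way to 28 and 18 kDa, which add up properly. Could DTT, heating or a nick acquired in E. coli have produced those pieces? The starting material would then split too, and it stays at 46 kDa.

Could we be looking at plasmin instead? Its light chain runs in the same neighborhood as our larger chain, but the enzyme is immobilized, and a little leaching wouldn't explain two strong bands together with loss of the precursor. Plasmin can also cut further to make low-molecular-weight urokinase, though that releases the amino-terminal fragment. We'd see smaller species without DTT, and we have just one band at 46 kDa.

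What about a large uncleaved fraction hiding somewhere? Refolded protein can form disulfide-linked aggregates, but reduction would return their uncleaved chains to 46 kDa. Coomassie staining varies between chains, but we can compare the intact band with itself at equal loads. If half remained uncleaved, we'd expect a band about half as strong as the starting material, which would be hard to miss.

The gel can't identify the exact bond, I suppose. Thrombin cuts two residues from the activation site and gives an inactive form that would look the same. But this is purified bacterial material treated with plasmin, which cuts at the activating bond, and nothing in the process supplies thrombin. Nor does the gel tell us how much refolded into active enzyme, but the claim is only that most of it has been cleaved.

So none of these undermines the call. I'd record the preparation as predominantly two-chain from this gel alone.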